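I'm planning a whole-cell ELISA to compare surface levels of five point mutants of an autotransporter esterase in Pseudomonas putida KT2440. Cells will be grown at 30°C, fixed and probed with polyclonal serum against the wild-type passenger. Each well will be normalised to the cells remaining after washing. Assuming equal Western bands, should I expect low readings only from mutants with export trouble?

**Best answer**

Uneven cell loss is the usual ELISA worry, but your normalisation covers it. What remains is that you're equating antibody bound with protein present across different sequences. A molecule that rearranges can withdraw its recognition sites without moving anywhere. Malaria researchers meet something similar when one antibody misses parasites in aldehyde-fixed mosquito guts, probably because fixation deforms its site.

For you, the deforming agent would be the mutation, and the error would run toward low readings and false export defects. With fixed-cell microscopy, one substitution in a passenger can abolish polyclonal staining while leaving export, function and the Western intact, apparently by hiding epitopes. I'd suspect the same possibility in your ELISA, though it isn't established there.

Test each low reader by shaving intact, unfixed cells. Start with 20 µg/mL proteinase K and 10^9 cells/mL at 37°C, and adjust the time until wild-type passenger goes but a protease-sensitive periplasmic protein stays. Blot treated and untreated samples. An exported mutant should lose its band. If it doesn't, confirm that it can be digested after permeabilization, and check a distant epitope tag and the supernatant before blaming export.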